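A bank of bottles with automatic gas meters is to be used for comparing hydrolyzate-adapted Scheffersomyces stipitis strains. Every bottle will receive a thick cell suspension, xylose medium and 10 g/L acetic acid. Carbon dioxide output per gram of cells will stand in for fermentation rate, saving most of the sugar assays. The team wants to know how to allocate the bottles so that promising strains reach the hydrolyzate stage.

Give every strain, including the parent, one set of bottles seeded from glucose and another seeded from xylose. The reason follows from what the meter records.

Gas output is approximately G = YqX, where Y is carbon dioxide released per gram of xylose, q is specific uptake and X is cell mass. Dividing by X removes differences in the amount of inoculum, but leaves every influence on q, including how that inoculum was grown. Dividing by the parent's value would cancel the preculture effect only if all strains responded in the same proportion.

Adapted derivatives of NRRL Y-7124 do not. In dense, defined xylose medium with 5–15 g/L acetic acid, the two precultures yield different uptake leaders, and either can leave about half of the improved strains undetected. More frequent gas readings cannot supply the missing condition.

Therefore rank G/X against the parent within each seed sugar. Because the effect is known from sugar uptake, check in a few bottles that gas tracks xylose consumption. Move both sets of leaders into the intended hydrolyzate, and pick there on volumetric and specific rates.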